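A cytometrist measuring how engineered bacteria capture non-infectious virus particles would naturally take particles lacking the targeted envelope protein as a blank. Yet these can be stickier than the real ones in nonspecific binding, probably through sugars, so subtracting them understates capture.

Pharmacologists likewise trust PIR3.5 as the inactive partner of the kinase inhibitor IPA-3. In some leukaemia lines it kills more cells than the inhibitor, for unknown reasons. Both blanks produce the very response being measured.

Exercise.

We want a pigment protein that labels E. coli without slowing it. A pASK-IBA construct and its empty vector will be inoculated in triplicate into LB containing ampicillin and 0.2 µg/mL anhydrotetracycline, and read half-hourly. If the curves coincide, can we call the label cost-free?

Solution. No untreated culture vouches for the reference, and a reference that moves with the treatment shrinks the difference. Like the sticky particles and the lethal analogue, the empty vector can be active: inducer present from inoculation can slow its host, although plasmid-free cells are unharmed. The mechanism is unknown. Matching curves could therefore conceal a costly label.

Here the control can be repaired by timing. Grow both strains uninduced to OD600 0.5, split each culture, and give one half 0.2 µg/mL inducer and the other solvent. Evidence for this density comes from one strain, so confirm that the empty-vector halves overlap. Then ask whether induction costs the pigment strain more doublings over two hours.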